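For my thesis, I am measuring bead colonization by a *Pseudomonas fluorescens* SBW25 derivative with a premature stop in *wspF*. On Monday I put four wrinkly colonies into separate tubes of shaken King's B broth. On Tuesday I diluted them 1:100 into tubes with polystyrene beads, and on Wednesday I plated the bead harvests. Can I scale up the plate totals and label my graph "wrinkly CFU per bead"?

That label fits only the colonies that actually look wrinkly. Between Monday and Wednesday, smooth cells, probably suppressor mutants, may have reached a fifth to two-fifths of the count, even on beads. That range is thinly supported, so measure it yourself. Score both types against ancestral colonies of matching age, scale each separately, and show smooth colonies divided by all colonies for every tube. Then repeat the assay, also plating each overnight after breaking up its clumps. Comparing inoculum with harvest reveals when the smooth cells accumulated.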